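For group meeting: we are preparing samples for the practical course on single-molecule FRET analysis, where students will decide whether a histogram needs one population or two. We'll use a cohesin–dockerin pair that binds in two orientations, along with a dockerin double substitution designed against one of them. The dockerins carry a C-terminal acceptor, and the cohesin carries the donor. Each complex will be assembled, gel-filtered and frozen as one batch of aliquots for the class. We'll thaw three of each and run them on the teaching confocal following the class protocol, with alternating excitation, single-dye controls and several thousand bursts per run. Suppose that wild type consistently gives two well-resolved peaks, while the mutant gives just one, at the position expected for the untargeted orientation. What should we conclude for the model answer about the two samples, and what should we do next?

Two peaks for wild type and one for the mutant is what the design predicts, but could we get that pattern for the wrong reason? At the picomolar concentrations needed for bursts, a complex that falls apart will rarely find another partner, so a long run could lose molecules. Cohesin and dockerin usually bind very tightly, though, and alternating excitation lets us exclude the singly labelled pieces. Dissociation would cost us bursts without creating a second doubly labelled population. Too concentrated a sample would give coincident molecules, but those, like bleaching during a burst, should mostly smear the histogram.

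Could a dye sticking in two environments split the wild-type peak? The mutant has the same labelling positions, so we would expect it to split too. Could the mutant be switching orientations faster than a molecule crosses the focus? That would put its peak between the wild-type peaks, whereas it sits where the untargeted orientation should be. Freezing damage also seems unlikely to mimic so specific a prediction.

Several thousand bursts are ample for well-resolved peaks. Many more might reveal a few percent of the disfavoured orientation, so we cannot claim it is entirely absent. Our three thaws show repeatability within each batch rather than between preparations, but these batches are exactly what the students will measure.

The model answer can therefore say with good confidence that wild type needs two populations and the mutant needs one. This is consistent with two binding orientations that persist through a millisecond burst, with the substitutions suppressing the targeted one below detection. Next we should use these runs as the worked example, keep the remaining aliquots frozen and run the practical as planned.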